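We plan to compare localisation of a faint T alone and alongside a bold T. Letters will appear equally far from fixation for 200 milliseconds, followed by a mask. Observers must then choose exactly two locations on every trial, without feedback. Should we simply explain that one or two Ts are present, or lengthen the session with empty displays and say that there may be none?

Poorer peripheral vision is no concern, since all letters are equally eccentric. More relevant is that the effect is judged against a baseline, and instructions that move only the baseline distort such comparisons. In self-paced search, guaranteeing a target makes people continue until their first find, raising lone-target accuracy and exaggerating the cost of a second target.

That requires a choice about when to give up, and these observers have none. The mask ends every view at the same moment, and two responses are compulsory, so the promise can buy neither longer searching nor additional guesses.

Take the first option. Say truthfully that there are one or two Ts, keep the shorter session, and compare faint-target accuracy between the two display types after correcting for guessing, since under either wording a lone faint T gets two choices while a paired one usually gets only the choice left after the bold T.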